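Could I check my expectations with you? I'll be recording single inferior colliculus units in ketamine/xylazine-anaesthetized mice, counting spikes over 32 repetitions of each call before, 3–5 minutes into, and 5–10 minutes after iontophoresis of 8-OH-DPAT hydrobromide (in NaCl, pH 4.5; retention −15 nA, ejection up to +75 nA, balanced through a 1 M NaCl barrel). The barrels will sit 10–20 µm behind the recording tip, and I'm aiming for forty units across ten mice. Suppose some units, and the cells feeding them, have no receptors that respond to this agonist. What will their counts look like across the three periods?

Their counts should be about the same before, during and after ejection, apart from ordinary variability. With no responsive receptors on those units or their inputs, the agonist has nothing to act through, so each should keep its response strength and its preferences among the calls.

Let me think about whether the delivery itself could move them. Passing 75 nA within 10–20 µm of a cell could alter its excitability if the current were uncompensated, but your balancing barrel keeps the net current near zero. Then there's the acidity. At pH 4.5, free protons are only about 30 µM, against drug and sodium ions at millimolar levels or well above. Even allowing for their high mobility, they will carry a tiny share of the current, and the tissue buffers what arrives. I wouldn't expect either to produce an appreciable change here.

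The totals won't match exactly, of course. As a rough guide, a unit firing two spikes per presentation gives 64 spikes over 32 repetitions, with a standard deviation of about eight if its firing is Poisson-like. Something like 64, 58 and 67 would therefore be a flat result. An individual unit may also wander a little with anaesthetic depth, but that won't consistently follow the ejection current on and off.

So if you plot drug counts against baseline counts, these units should scatter around the line of equality, and their recovery counts should do the same.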